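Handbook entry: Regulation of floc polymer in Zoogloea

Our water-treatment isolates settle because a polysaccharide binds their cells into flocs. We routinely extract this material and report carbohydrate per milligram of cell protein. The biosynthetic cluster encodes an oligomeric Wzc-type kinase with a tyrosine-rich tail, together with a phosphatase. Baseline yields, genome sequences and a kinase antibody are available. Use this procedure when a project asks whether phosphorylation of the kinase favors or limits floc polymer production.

1. **Keep the tail tyrosines in the first strains.** Their hydroxyls can help join adjacent kinase subunits. Phenylalanine can disrupt that joint as phosphorylation does, so the customary "unphosphorylated" mutant may report the wrong direction.

2. **Replace the catalytic Walker A lysine with alanine.** Find it by alignment. Deleting the gene is unsuitable because export may depend on the protein itself.

3. **Delete the phosphatase in both the parent and the lysine mutant.** The single deletion raises phosphorylation. The double should behave like the lysine mutant if the phosphatase counteracts this kinase. A catalytic cysteine-to-serine change is an alternative where applicable, but may not equal a deletion.

4. **Extract and quantify polymer from all four strains.** Appearance can conceal overproduction.

5. **Probe blots for kinase and phosphotyrosine.** Unphosphorylated kinase can be much less abundant despite higher output. Judge inactivation between the two phosphatase-deficient strains, because the parent may show no phosphotyrosine anyway.

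6. **Read the single mutants together against the parent.** A gain in the lysine mutant with a loss in the phosphatase mutant means phosphorylation limits production. The opposite pattern means it favors production. Two losses may reflect a need for cycling, but consider protein loss and defective nucleotide binding first.

7. **Map tail residues last.** Accept a substitution as an unphosphorylated mimic only when it agrees with the lysine mutant. Investigate disagreement by size-exclusion chromatography with light scattering, looking for smaller assemblies in the substituted and phosphorylated proteins. Include phosphatase-treated wild type, because the kinase may phosphorylate itself during expression.

8. **State the limits in your report.** These strains also alter any other substrates of the kinase. The misleading reversal is known from one organism, with an indirectly supported mechanism, and other species require kinase activity. Establish the direction for each isolate.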